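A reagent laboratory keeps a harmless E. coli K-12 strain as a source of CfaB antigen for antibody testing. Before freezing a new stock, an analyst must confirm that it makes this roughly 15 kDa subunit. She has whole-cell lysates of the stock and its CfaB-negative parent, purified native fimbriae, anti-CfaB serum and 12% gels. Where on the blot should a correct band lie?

Spike the fimbriae into parent lysate before adding sample buffer, and make that the reference on the first gel. Band height reflects the protein plus any slowing by lysate. Pure fimbriae supply only the first contribution, so correct CfaB in lysate can sit higher. At equal cell loads and similar intensities, spiked and test lanes share both contributions, so identical subunits should align. Accept that match if unspiked parent lacks the band. Because the slowing is known from only one laboratory's gels, also run fimbriae alone to measure it on yours.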